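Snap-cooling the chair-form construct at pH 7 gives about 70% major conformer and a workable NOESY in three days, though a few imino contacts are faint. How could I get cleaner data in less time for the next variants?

I'd work on the conformer population first. Going from 70% to 95% gives the same major-form sensitivity in a little over half the time and removes most of the competing cross-peaks.

1. Try 8-bromo-dG at one or two positions that are syn in the chair, ideally ones that are anti in the competing fold. Strong intraresidue H8/H1′ NOEs identify syn residues. Screen a few placements by 1D and compare their imino patterns and CD with the parent. You lose H8 at each substituted site, so spare residues whose contacts you need.

2. Screen folding conditions on small aliquots, which is the better route if the variants must stay unmodified. Compare snap-cooling with slow annealing at roughly 20 and 100 mM potassium, and at about pH 5.8 as well as 7. Fold at 50 to 100 µM to discourage multimers, then concentrate. Recheck after a few days, since a trapped fold can drift during acquisition.

3. Compare 1Ds of the folded sample at 5, 15, 25 and 35 °C and at pH 5, 6, 7 and 8, without reannealing. Cooling and lower pH help when solvent exchange weakens the iminos. Warming can help with conformational broadening. If loop cytosines pair over an outer tetrad, their protonation exchange may broaden its iminos from about pH 6 to 8, even in the cold. If those sharpen at pH 5 and the aromatics show the same fold, record the NOESY there.

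4. Aim for about 1 mM, provided the lines stay sharp, and use a cryoprobe if available. A Shigemi tube lets you put the same material into about 300 µL, and doubling the concentration at a given volume cuts the time roughly fourfold.

5. Use a NOESY with water flip-back or jump-return suppression optimised for the iminos, since saturating water weakens them. Start with 200 to 300 ms mixing and a 1.5 s recycle delay, adding a shorter mixing time if you need distances. Be cautious with sparse sampling, which can lose weak cross-peaks.

Run a two-hour trial before each long acquisition. For close variants, an overnight spectrum may be enough to transfer the parent assignments. If one crucial imino remains ambiguous, 2 to 5% site-specific 15N labelling is usually more useful than further averaging.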